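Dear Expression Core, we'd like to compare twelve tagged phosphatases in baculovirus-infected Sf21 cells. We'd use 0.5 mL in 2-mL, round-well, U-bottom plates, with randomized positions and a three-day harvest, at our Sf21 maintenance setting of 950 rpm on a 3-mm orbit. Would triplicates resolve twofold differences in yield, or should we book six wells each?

Edge bias is the usual concern, but randomizing positions deals with it.

Your replicate number depends more on using a maintenance speed for cells that won't stay their maintenance size. Objects drop through liquid faster as they widen, and can outgrow the mixing that once held them up. If your Sf21 do so after infection, wells will scatter and yields may fall. Extra replicates would only describe a faulty culture more precisely.

In this plate and orbit, infected Sf9 and Hi5 need about 1,200 rpm, and slower speeds that suit healthy Sf9 are unreliable even for virus amplification. For Sf21 that is a suspicion, so please book a pilot first. We'll run swollen, infected cells at 1,000, 1,200 and 1,400 rpm, and inspect for sediment immediately on stopping. We'll then take a speed with clear well bottoms, good viability and dry seals, and calculate your replicates from the variation there.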